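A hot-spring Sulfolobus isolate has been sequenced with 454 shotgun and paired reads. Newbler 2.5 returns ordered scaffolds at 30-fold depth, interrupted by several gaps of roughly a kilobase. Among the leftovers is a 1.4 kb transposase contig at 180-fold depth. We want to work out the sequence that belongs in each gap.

The usual rule joins contigs whose ends agree completely, but it assumes that each contig represents one place. Here, copy number is approximately 180/30, or six.

Consider how those six loci assemble. Reads inside the element pile together, while reads crossing its boundary diverge six ways. If the assembler follows one branch briefly, the contig acquires a tip belonging to that locus alone. A flank overlapping that end can therefore agree completely at one locus. At the other five, the alignment must stop before the tip.

It follows that strict matching loses five true joins, untrimmed merging misplaces the tip five times, and concatenation also duplicates the overlaps.

We should therefore judge only the aligned segment. Search each flank's last 1,000 bases against all contigs with BLASTN, provisionally requiring over 95% identity and an E-value below 1e-10. Accept correctly oriented hits extending into the gap, and continue until the sides meet. Replace disagreeing repeat tips with the unique flank, then count each overlap once.

This argument sets no maximum tip length, so inspect the alignments and check fills against paired-read distances.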